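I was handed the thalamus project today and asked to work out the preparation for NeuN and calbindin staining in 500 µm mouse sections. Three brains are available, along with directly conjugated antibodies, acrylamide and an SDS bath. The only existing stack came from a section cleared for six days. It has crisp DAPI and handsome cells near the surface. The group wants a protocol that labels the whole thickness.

The usual move is to clear until the tissue looks like glass, but removing more lipid need not take labeling deeper. At this thickness, one to two days in SDS is generally best and three is already worse, probably because epitopes suffer. Good DAPI and a good surface would hide that. The evidence covers few antibodies and other labs report mixed outcomes, so I need my own depth profiles.

For my baseline, I will fix in 4% PFA for 48 hours at 4°C and embed in 4% acrylamide without PFA. Delipidation will take 48 hours at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. I will wash for a day in PBS with 0.2% Triton X-100, then heat in that buffer for an hour at 50°C, avoiding citrate boiling or anything above 70°C.

Clearing time is my priority, so each brain supplies sections for one, two and three days. I will also vary PFA in the gel, heating and staining temperature, one at a time. Gel PFA hurts NeuN but helps some targets. Leftovers can wait in PBS with azide at 4°C.

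Test sections get 5 µg/mL antibody, at room temperature by default, for just 18–24 hours so that penetration differences show. I will image their entire thickness without changing settings, segment every plane, and calculate corrected signal as the mean inside the mask minus the mean outside.

For each antibody, I will compare the depths where that signal reaches half its maximum. I must compare brightness too, since tissue with fewer epitopes depletes less antibody and can seem better penetrated.

Finally, I will combine helpful changes that do not substantially harm either marker, stain for three days, and confirm labeled cells at the center. If the markers need incompatible conditions, I will stain them separately.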